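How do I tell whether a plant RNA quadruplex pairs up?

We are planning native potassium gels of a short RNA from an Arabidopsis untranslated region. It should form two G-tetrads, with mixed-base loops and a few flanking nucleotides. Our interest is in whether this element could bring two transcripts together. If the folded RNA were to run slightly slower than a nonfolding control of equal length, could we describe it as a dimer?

A quadruplex's mobility depends on its fold, so slow migration alone does not count strands. On cold potassium gels, certain two-tetrad DNAs with thymidine loops and no flanks run behind unfolded strands, next to multimers, despite being mainly monomeric in dilute solution. That behavior is unproven for RNA like yours, but it is a reason to test association directly.

I would begin by equilibrating the RNA at about 1, 8 and 80 µM at constant potassium. Load equal amounts beside a known fast monomer and your RNA prepared in lithium. A slow band that gains share or moves upward with concentration suggests association. Also look for melting hysteresis at 295 nm and 0.2°C per minute.

If you have NMR access, follow the imino signals after transfer into D2O. In those DNAs, monomer signals disappear straight away and several multimer signals persist overnight. Check that distinction with RNAs of known strand number before relying on it, and track RNA and potassium concentrations across methods.

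Call it a slow-migrating species until independent evidence supports association.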